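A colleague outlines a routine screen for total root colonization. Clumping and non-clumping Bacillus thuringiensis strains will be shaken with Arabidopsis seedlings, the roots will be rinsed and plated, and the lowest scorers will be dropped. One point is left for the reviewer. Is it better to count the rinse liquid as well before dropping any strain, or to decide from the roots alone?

Count the liquid too. Handling can tear away most of a clumping strain's biofilm, so roots alone probably undersell it.

Image before lifting and after rinsing gently and uniformly, and save dropped clumps with the rinse. Plate roots and rinses once microscopy confirms dispersal. Plate the culture as well, and deduct its free-cell density times the carried volume from each rinse total. Where clumpers lose a far greater share and restoring it reorders the strains, try the summed counts first. Drop no clumping strain until its shed cells are counted.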